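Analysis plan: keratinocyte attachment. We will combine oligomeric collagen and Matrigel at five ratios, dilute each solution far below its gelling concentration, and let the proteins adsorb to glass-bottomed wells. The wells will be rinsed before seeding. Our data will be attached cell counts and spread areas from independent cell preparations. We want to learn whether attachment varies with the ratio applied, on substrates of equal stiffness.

We will compare attachment directly across coating ratios, treating substrate stiffness as constant. Every cell preparation will be seeded on all five coatings, and replicate wells will be averaged within each preparation.

Stiffness would need separate attention if these mixtures were cast as bulk gels. In that setting, dilute oligomeric collagen blended with equally stiff Matrigel is softer than pure collagen at 50% and 75% Matrigel. Matching the two ingredients would then be insufficient, and every blend would need its storage modulus measured.

Here the solutions are too dilute to gel, and rinsing leaves only an adsorbed protein film. The cells pull against the same glass in every well. Whatever causes bulk blends to soften, there is no bulk network here for it to act on.

Counts and areas will therefore be analysed with coating ratio as the factor of interest and cell preparation as a block. We will proceed without rheometry and report the differences, with confidence intervals, as effects of the coating applied.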